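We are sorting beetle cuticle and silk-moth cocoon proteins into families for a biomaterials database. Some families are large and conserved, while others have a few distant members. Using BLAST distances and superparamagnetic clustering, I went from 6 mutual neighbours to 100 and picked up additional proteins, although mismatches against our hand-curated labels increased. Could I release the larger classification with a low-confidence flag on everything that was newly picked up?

That flag could mislead users. Your additions may be largely correct, with most extra mismatches among older members whose clusters acquired new links. Support for this is limited, so tally mismatches separately for proteins present in both classifications, added and dropped.

For the release, start at K=2 and sweep temperature. Make clusters that melt without splitting permanent, and represent each by the member closest overall to the others. Recluster those with the unplaced proteins at 6, repeating at 20, 64 and all neighbours. Retain first assignments, and stop once additions fail your accuracy requirement.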